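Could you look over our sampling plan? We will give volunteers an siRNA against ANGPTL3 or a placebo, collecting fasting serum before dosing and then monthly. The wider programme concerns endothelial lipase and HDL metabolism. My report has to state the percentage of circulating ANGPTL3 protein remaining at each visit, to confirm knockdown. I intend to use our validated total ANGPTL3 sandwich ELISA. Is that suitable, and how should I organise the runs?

Yes, use your ELISA. A total assay misleads when a serum result is read as the amount of ANGPTL3 able to inhibit endothelial lipase. Healthy human serum contains more full-length monomer than any other form, and that monomer is probably inactive. Such a question calls for a trimer assay, with the same monoclonal on both sides, and a separate ANGPTL3/8 measurement.

Your report asks how much protein remains. Monomers and trimers both belong in that answer, so counting them together is exactly what you need.

1. Keep the fasting interval, collection tubes, clotting time and storage conditions consistent across visits. Freeze single-use aliquots.
2. Confirm that the assay's quantifiable range covers both baseline concentrations and the low values expected after dosing. Choose dilutions within the validated range.
3. Put all visits from a volunteer on one plate where possible, and include treated and placebo participants on each plate. Keep the operator blind to allocation.
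4. Run samples in duplicate with a full standard curve, blanks, and low and high controls. Use one kit lot if you can, and repeat any plate that fails your preset acceptance criteria.
5. Correct for dilution, then calculate percentage remaining as 100 × visit concentration ÷ that volunteer's baseline concentration. Percentage knockdown is 100 minus this value.
6. Flag results below the quantification limit. Use that limit to state the minimum knockdown achieved, instead of entering a concentration of zero.
7. Summarise each arm at each visit with confidence intervals, and compare the siRNA arm with placebo to allow for ordinary variation over time.

Label the endpoint as total serum ANGPTL3 relative to baseline, and go ahead with the assay you have already validated.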